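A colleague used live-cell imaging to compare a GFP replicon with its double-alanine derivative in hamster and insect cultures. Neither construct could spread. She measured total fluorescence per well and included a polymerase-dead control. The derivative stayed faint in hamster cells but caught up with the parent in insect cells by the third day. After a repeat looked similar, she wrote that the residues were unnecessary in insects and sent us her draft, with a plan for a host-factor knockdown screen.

The screen should wait until she has sequenced RNA from the insect cultures. A camera records GFP from any genome that amplifies. Rare wildtype revertants can take over within two or three days without leaving their cells, so residues needed in both hosts can appear necessary in only one. The same selection can recur in a repeat, and an inactive polymerase control cannot reveal it.

She should proceed as follows.

1. Set up companion wells for RNA extraction at 4, 12, 24, 48 and 72 hours, and reserve some input transcript.
2. Remove template DNA and amplify the mutated region by RT-PCR, including a control without reverse transcriptase. Sequence the input and all fluorescent conditions, even the faint ones.
3. Read each altered position in the raw traces, where mixtures and partial revertants show. Calculate wildtype fraction = wildtype peak height / summed peak heights. Sanger reads may miss anything under about 10 to 20 percent.
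4. Verify that replicon RNA is clearly more abundant than in the polymerase-dead wells. If it is not, residual input could conceal revertants, and she should use later samples or the negative strand.
5. If wildtype gains ground, score the result as reversion and withdraw fluorescence as a measure of mutant fitness. The substitutions then carry a cost in insects too. Repeat from a newly isolated, verified clone, since trace contamination is a real alternative, especially if several bases must change.
6. If the mutation remains, sequence overlapping amplicons across the replicon to look for compensatory changes.
7. Accept tolerance only if the sequence is stable and early fluorescence rises like the parent's. Even then, compare parental amplification between lines, because a general defect may drop below detection in the less supportive one.

Little is known about how often takeover happens or why hosts differ. Her own time course will show whether it happened here.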